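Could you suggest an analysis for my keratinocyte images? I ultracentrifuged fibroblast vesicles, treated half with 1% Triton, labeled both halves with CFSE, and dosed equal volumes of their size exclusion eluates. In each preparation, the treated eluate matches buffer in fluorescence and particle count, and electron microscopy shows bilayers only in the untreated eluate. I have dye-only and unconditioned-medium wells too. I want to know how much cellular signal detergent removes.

Use the Triton wells as your negative control, as planned. Such wells mislead when surviving vesicles or labeled aggregates come through the column and form puncta. Your treated eluates have no bilayers and match buffer in particles and fluorescence, so that material has been removed.

Measure fluorescent area above a threshold set from the blanks. Calculate the percentage remaining as 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations. Subtract it from 100 to obtain the detergent-sensitive share. No additional lysis or purification is needed.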